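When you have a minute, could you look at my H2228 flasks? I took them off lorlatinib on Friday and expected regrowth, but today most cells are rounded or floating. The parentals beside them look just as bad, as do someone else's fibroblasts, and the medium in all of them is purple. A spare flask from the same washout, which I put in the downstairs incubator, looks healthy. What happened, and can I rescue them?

From your description, the incubator has almost certainly lost its CO2. Purple medium means it has turned alkaline, and the sick fibroblasts and healthy downstairs flask point away from lorlatinib withdrawal. Attached cells may recover, but most floaters probably won't.

Give the flasks fresh, warm medium and move them downstairs now, after checking that none is cloudy. Spin the floaters at 200 g for five minutes and replate them separately if trypan blue shows useful viability. Warn the other users, then check these in order:

- An empty cylinder or closed valve is likeliest, so read the gauges and replace or reopen it.
- A door left ajar or loose tubing can lose the gas, so check the seal and connections.
- If the supply is fine and the display says 5%, suspect the sensor and test with an independent meter.

Before trusting the incubator again, check its temperature and confirm that a dish of medium stays red overnight.

Continue your experiment with the downstairs flask, and freeze some vials once it has expanded. Even if the others reattach over the next two days, keep them only as backups, because the pH stress confounds your washout. Thaw fresh parentals for the same reason, and repeat the washout if you need a matched comparison.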